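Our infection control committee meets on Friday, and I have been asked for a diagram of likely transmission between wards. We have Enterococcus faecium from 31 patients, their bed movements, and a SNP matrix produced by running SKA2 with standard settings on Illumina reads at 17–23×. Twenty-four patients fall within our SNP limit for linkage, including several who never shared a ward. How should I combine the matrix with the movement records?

Rebuild the matrix before drawing any arrows, because some of those links may be artificial. Standard settings treat a k-mer with fewer than five occurrences as an error. With coverage like yours, that rule also removes real differences, potentially over half of them, and pulls unrelated patients under your limit.

Start with `ska cov`, using the same k as the build and including the 17× samples. It models counts as a mixture of errors and true sequence and proposes a cutoff. Check this against the histogram's valley, which preserves more variants in shallow data. Then return to the reads and run `ska build` with the selected `--min-count`, most likely 3.

Confirm with `ska nk` that each total is close to the genome length. Regenerate the distances, review missing sites for every linked pair, and flag links that depend on the cutoff for mapping or deeper sequencing. About 10% of SNPs may remain undetected, so treat pairs just inside your limit as uncertain.

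Now connect patients who remain close and overlapped in place and time. Put coverage and the count cutoff in the legend.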